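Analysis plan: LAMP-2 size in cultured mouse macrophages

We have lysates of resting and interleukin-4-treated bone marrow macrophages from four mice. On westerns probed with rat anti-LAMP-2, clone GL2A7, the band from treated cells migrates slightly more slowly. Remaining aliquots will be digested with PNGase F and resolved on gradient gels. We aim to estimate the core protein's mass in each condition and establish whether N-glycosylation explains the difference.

A western band arises where an antibody binds a protein separated by size, so it depends on both migration and an intact epitope. PNGase F can affect both, because it removes N-glycans and converts the attachment asparagines to aspartates. We expect GL2A7 to yield blank digested lanes, from which neither mass nor abundance can be measured.

1. Antibody selection is the deciding step. All core mass measurements will use an antibody validated on deglycosylated mouse LAMP-2. We will first consider antibodies to the unglycosylated cytoplasmic tail and confirm that their isoform specificity suits these cells.

2. The predicted mass will be the mature residue count multiplied by 0.11 kDa. Allowing for retained O-glycans, we anticipate roughly 40-50 kDa.

3. Each lysate will be divided into a digest and an enzyme-free mock, with matching denaturation and incubation, and loaded in adjacent lanes.

4. Each digest will also be probed for LAMP-1 with C54H11 to check enzyme activity and transfer.

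5. Support for the GL2A7 signal loss is sparse, and laboratories disagree. We will therefore test both LAMP-2 antibodies on one pilot pair before committing the remaining material.

6. If no suitable antibody is available, we will use Endo H with GL2A7 and restrict our conclusions to glycan maturation. This enzyme removes high-mannose and hybrid glycans, so a greater shift will suggest less Golgi processing. No core mass will be reported from it.

A blank digest with a normal mock and strong, shifted LAMP-1 will be provisionally scored as lost recognition, pending detection by the independent antibody. Loss of the mock signal will prompt a review of handling and proteolysis. Absence of signal will not count as proof of complete digestion.

We will attribute the difference between conditions to N-glycosylation only if visible bands that differ in the mocks converge after digestion.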